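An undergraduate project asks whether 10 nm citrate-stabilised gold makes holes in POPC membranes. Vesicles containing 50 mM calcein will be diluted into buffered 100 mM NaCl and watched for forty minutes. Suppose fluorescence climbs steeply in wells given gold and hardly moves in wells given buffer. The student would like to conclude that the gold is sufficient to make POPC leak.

**1. Would that conclusion follow?**

No. Every well that contains gold also contains NaCl. In fluid phosphocholine vesicles such as these, the pair produces rapid leakage, whereas either one produces negligible release. The buffer wells show only that salt is insufficient by itself.

**2. What design answers the project's question?**

The student needs gold without NaCl as well. Gel-filter one vesicle batch into 500 mM sucrose with 3 mM citrate. Prepare triplicates of sucrose, sucrose with gold, saline, and saline with gold, matching both media to the measured internal osmolarity. Follow fluorescence, then add 10% (v/v) Triton X-100 and read the maximum 30 minutes later. Within each medium, subtract the gold-free signal and divide by that maximum.

**3. What should the student expect, and how should it be written up?**

Expect fast release with gold in saline and almost none in the other three conditions. With that pattern, the student should show both media in one figure and write, "These particles make POPC vesicles leak in NaCl medium, but cause negligible leakage in sucrose medium."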